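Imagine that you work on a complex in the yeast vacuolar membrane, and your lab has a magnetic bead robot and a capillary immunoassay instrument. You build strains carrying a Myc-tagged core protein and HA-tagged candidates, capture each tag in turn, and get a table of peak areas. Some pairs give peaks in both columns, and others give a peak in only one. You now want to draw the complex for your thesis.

It is tempting to draw only the pairs with two peaks. But the robot is still doing immunoprecipitation, and a true subunit may work in just one direction. Perhaps its tag is hidden, or perhaps capture loosens the assembly. We do not know. A second peak adds support, while its absence tells you nothing.

So begin by asking what travels together. Gently solubilize crude membranes, find conditions where the core protein runs as a sharp native gel band, and blot the candidate strains for both tags. If the complex cannot survive that gel, you need another method.

Put cells without each tag on the same gel. Why? Anti-HA by itself can light up something large, and you could mistake that for a complex containing all your candidates.

Now suppose one candidate is missing from the band. Detergent can pull off a single subunit and leave the rest looking perfect. Make a dilution series, taking dodecyl maltoside, say, from 1% down to 0.05%, and follow both proteins. Do that before you exclude it or call it merely associated. Only if it stays missing should you consider tagging the other end.

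Next, return to the robot and run both captures with negative controls. For a confirming blot, use about 1% of the input, 3–10% of the eluate for the captured protein, and everything left for the partner.

Draw a protein as a subunit if it reproducibly co-migrates and either capture is specific. Co-migration alone is provisional, and capture alone, after titration, means association. For doubtful cases, delete a known subunit and see whether the candidate loses its native band or becomes less abundant. Run denaturing blots as well, since it may leave the complex at an unchanged total level. Odd localization is no veto, and neither is unchanged migration when the candidate itself is deleted.

Finally, a tightly bound client can still fool you, and these rules have not held equally well everywhere. Test them on a subunit you already trust.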